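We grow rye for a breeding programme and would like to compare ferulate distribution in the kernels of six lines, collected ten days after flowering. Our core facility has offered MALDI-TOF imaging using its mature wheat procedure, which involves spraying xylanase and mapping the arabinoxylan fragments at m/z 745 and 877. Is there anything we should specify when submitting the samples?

Ask for paired sections, one given xylanase and the other xylanase plus an acetylxylan esterase checked to spare ferulate. Immature wheat is so acetylated that M+2 isotopes from 743 and 875 conceal the ferulate peaks you want. If rye behaves similarly, the standard procedure could rank your lines by acetate.

That is uncertain for rye, so inspect the xylanase-only spectra for 42 Da ladders. If any appear, give every line enough esterase to eliminate them, and map the 745 and 877 signals left once 743 and 875 have gone.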